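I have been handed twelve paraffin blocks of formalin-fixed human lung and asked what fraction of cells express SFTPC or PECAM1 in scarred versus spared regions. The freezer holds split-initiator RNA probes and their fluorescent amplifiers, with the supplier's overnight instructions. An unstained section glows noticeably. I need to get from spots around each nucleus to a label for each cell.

My labels will depend on HCR spot counts, so stray spots could become false positive cells. Overnight amplification at the usual 60 nM per hairpin can create them, probably through sticking or uninitiated polymerization. Stopping early would dim real spots against this glowing tissue. I will keep the long incubation and try 6 nM.

Five slides need 1 µL of each of the four 3 µM hairpins in 496 µL of amplification buffer. Before mixing, I will heat the hairpins separately at 95 °C for 90 seconds and cool them for 30 minutes in darkness. Each slide gets 100 µL for 12 to 16 hours, dark and at room temperature, followed by washes, nuclear stain and quencher.

The benefit rests on one laboratory's report, so I should first run 6, 20 and 60 nM on adjacent sections, each with a no-probe partner. I want the lowest concentration that still detects known positive cells.

Then I can exclude cells that glow in a dye-free channel, count within expanded nuclear outlines, and check upper-tail thresholds against the images.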